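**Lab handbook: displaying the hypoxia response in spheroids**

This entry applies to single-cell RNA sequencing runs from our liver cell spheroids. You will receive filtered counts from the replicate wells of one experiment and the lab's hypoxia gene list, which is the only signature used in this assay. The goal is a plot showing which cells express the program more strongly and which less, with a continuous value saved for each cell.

Use ordinary `score_genes` here. Its binned controls can give each gene list a different offset, which matters when several lists compete to label related states. That task needs the expression-matched controls of Adjusted Neighborhood Scoring. This assay compares cells along a single score, and a shift shared by all cells leaves their order unchanged.

1. Merge the wells and log-normalize the counts, because scoring wells separately would give them different control genes.
2. Confirm that the listed genes are in the matrix, since unmatched names are left out of the score.
3. Run `score_genes` once with its default settings, and record the random seed so that the control selection can be repeated.
4. Plot the score on the embedding and by well. Look at sequencing depth alongside it, as technical variation can affect any expression score.
5. Save the continuous values and describe cells as higher or lower than one another. Zero is not a biological threshold, so a positive value alone does not show that a cell is hypoxic.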